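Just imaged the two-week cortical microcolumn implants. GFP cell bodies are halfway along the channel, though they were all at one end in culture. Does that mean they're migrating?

Not necessarily. Migration is possible, especially with embryonic cortical cells, but I'd first rule out their having been pushed along the channel during implantation. Tissue or fluid entering an open needle during descent can shift the aggregate while leaving the hydrogel looking normal, particularly if it was loaded nearest the tip.

The pattern should help. A compact cluster that has left its original end empty, with buckled axons beside it, suggests displacement. An aggregate still in place, with individual elongated cells trailing away along straight axons, favours migration. Check the whole column in serial sections too, since an oblique cut or a shortened column can make an end look like the middle.

With the tissue you have, take confocal stacks with DAPI to confirm that the GFP profiles contain healthy nuclei, as axonal swellings can resemble small somata. Then stain for NeuN and doublecortin to identify mature and immature neurons, and Iba1 for macrophages that have engulfed GFP debris. If your promoter is ubiquitous, add GFAP and Ki67, because graft glia or dividing progenitors could also spread down the channel.

The deciding experiment is to implant three or four columns in the same way and perfuse immediately, photographing each before loading and recording its orientation. Keep sister columns in culture for two weeks, and compare soma positions as a fraction of column length. If cells start at the end and spread only at later times, you have good evidence for migration. If they are already halfway along on day zero, it's a delivery problem, and I'd try covering the loaded needle with a thin polymer sheath, heat-sealed and pre-slit at the tip, to keep tissue out. Pull the sheath up at depth to tear the seal, then withdraw both over a stationary plunger. Repeat the day-zero check to see whether it works for your columns.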